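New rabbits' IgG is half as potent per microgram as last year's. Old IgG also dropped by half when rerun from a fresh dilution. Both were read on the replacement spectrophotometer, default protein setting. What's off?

Most likely the new spectrophotometer is overstating your IgG concentration. The default protein setting usually assumes that an A280 of 1 equals 1 mg/mL, whereas IgG at 1 mg/mL reads about 1.4. You would therefore add only about 70% of what you intended. Since the old IgG dropped too, there is no reason yet to blame the new rabbits.

That accounts for a 1.4-fold shift, which could look like twofold in a doubling dilution series. If the drop is truly twofold, also check the pathlength correction, baseline correction and blank. Blank with the actual storage buffer, since some preservatives and detergents absorb at 280 nm.

The quickest test is to compare today's reading of the old stock with last year's recorded concentration. If it has apparently risen, the measurement is responsible. Select the IgG setting, or divide the 1 cm A280 by 1.4, then recalculate both preparations and rerun them side by side. Include the old IgG diluted according to its original label. Any remaining discrepancy in concentration can be settled on another instrument or by BCA against an IgG standard rather than BSA.

If the old stock reads the same as last year, or is still weak at its original dilution, look at the assay reagents, particularly antigen and conjugate, and try an unthawed IgG aliquot to exclude storage loss.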